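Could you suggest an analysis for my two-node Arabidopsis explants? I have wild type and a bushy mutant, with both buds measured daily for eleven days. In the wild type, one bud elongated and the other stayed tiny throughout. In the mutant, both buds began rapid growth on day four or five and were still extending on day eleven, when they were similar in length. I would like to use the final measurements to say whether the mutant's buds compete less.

Calculate longer length divided by combined length on day eleven for each active explant, and compare this relative growth index between genotypes. Values near 0.5 indicate equal buds, and values near 1 indicate dominance.

A low score can mislead when a leading branch stops and its suppressed neighbor then catches up. Your mutant's buds started together and both kept extending, so their similar sizes reflect simultaneous growth. Your wild type had no catch-up either. You can therefore read a lower mutant index as evidence of weaker competition.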